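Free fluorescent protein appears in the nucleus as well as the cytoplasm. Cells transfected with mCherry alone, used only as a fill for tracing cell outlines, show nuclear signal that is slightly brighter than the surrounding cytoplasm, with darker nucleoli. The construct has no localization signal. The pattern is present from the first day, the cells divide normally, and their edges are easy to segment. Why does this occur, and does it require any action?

This is normal behaviour for free mCherry, and it needs no action. Three things produce the pattern:

1. At about 27 kDa, mCherry is small enough to diffuse through nuclear pores, so it equilibrates between the compartments within minutes without a localization signal.
2. The nucleus looks slightly brighter because the cytoplasm contains many unresolved organelles that exclude the protein. Cells are also usually thickest at the nucleus, which adds signal, particularly in widefield images.
3. Nucleoli look darker because their densely packed RNA and protein leave less room for mCherry.

Since the cells divide normally and their edges segment well, carry on with the same construct. Set your threshold against the background outside the cells so that thin protrusions are retained. If touching cells ever need separating, the brighter nuclei may be useful as watershed seeds after a little smoothing.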